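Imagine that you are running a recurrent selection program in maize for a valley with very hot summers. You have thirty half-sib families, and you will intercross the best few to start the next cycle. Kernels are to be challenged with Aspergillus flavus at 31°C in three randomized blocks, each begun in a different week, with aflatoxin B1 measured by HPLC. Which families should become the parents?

You might say the ones with the lowest means. But look at what all three blocks share: they sit at 31°C. However good your replication and chromatography are, you have learned about that temperature. Four degrees higher, a resistant maize can be as heavily contaminated as a susceptible landrace. Is that common? We don't know. The evidence reaches only as far as one Mexican accession, one isolate and steady heat. So you ask the question of your own families.

Here is how. Take living, undamaged kernels from each family, and include a susceptible check. Condition them to 25% moisture and add a local toxigenic isolate at about 350,000 spores per gram. In every block, give each entry one 10 g flask at 31°C and one at 35°C. Across the blocks, you now have three flasks per entry at each temperature. After five days, send every flask for toxin analysis.

Could you just count spores on the hot set and spare the HPLC? No, because a line can go on suppressing sporulation after it has stopped holding down toxin. You would pass the very family you needed to catch.

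And watch your comparison. If the check is an extremely susceptible hybrid, a failing family may still beat it by a little. Always ask how far the family has moved from its own result at 31°C.

Once you have finalists, do one more experiment at 31°C. Nick some kernels over the embryo, about 1 mm deep and 2 mm long, and run them beside whole ones. The kernels survive, but their resistance can vanish. Whether either the nick or the heat forecasts what happens on a farm is still an open question.

For your valley, then, withhold any family whose toxin leaps toward the check's in the heat. Intercross those whose intact kernels stay low at 35°C while the check stays high.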